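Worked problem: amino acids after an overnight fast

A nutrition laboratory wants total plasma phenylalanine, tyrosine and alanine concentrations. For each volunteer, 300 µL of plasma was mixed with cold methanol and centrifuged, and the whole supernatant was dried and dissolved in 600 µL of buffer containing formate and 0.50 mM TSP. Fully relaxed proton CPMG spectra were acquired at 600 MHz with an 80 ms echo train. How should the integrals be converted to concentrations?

Ordinary integration against TSP is appropriate. The deciding question is whether protein was in the tube during acquisition. In intact plasma, metabolites exchanging rapidly on and off albumin lose CPMG signal and develop broader peaks, so their concentrations need scaling according to their excess linewidth. Here, methanol precipitated the protein and released reversibly bound metabolites beforehand. There is no binding loss to restore, and TSP has no albumin to bind either.

Integrate a resolved signal for each amino acid and calculate:

Tube concentration = 0.50 mM × (metabolite area / TSP area) × (9 / number of protons in the metabolite signal).

Then multiply by two, since 300 µL of plasma became 600 µL of solution. For instance, an alanine methyl doublet with one tenth of the TSP area represents 0.15 mM in the tube and 0.30 mM in plasma.

The usual quality checks apply. Carry a spiked aliquot through the procedure to assess recovery, and run a known standard to check for small relaxation differences during the echo train.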